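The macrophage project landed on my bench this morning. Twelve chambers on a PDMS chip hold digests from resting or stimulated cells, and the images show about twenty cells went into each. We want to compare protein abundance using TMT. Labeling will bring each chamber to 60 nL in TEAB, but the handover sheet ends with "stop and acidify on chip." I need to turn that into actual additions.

I would normally reach for hydroxylamine, but following it with formic acid in PDMS risks dark channels and bubbles that block flow. Tris mops up excess tag without that trouble, and the TEAB can stay. I will add 20 nL of 200 mM Tris, pH 8, and shake for an hour because chips mix slowly. Then 80 nL of 10% formic acid gets me to 5%. The warning comes from just one platform, so I will rehearse on an empty chip and see that it remains clear.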